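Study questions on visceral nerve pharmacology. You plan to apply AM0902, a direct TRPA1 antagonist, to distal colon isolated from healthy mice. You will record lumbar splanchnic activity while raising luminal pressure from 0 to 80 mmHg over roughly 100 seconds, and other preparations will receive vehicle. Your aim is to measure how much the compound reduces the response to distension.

**1. When would this ramp conceal a drug's activity?**

It does so with drugs aimed at substance P in unsensitised mouse colon. Aprepitant and cromolyn look inactive on it, although both reduce firing during a slow ramp to 120 mmHg.

**2. Does that concern apply to AM0902?**

No. AM0902 blocks the TRPA1 channel directly, and brief ramps detect its inhibition of distension-evoked firing in this tissue.

**3. How should you proceed?**

Run the 80 mmHg ramps as intended, and measure inhibition by comparing baseline-subtracted responses under AM0902 with those under vehicle.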